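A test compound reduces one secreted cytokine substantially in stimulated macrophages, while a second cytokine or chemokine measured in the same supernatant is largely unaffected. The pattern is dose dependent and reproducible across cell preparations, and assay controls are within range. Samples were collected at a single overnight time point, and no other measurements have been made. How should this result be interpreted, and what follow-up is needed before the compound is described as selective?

The compound has a reproducible differential effect on two readouts, but that does not yet establish selectivity. The spared analyte argues against wholesale cell death or a complete secretion block. However, it may have accumulated before toxicity developed, or be so strongly induced that partial pathway inhibition barely changes it. It may also keep being made while most translation shuts down, as CXCL10 can in monocytes transfected with G-rich DNA.

Start with a repeat dose response in at least three donors or preparations, sampling at about 2, 6 and 20 hours and including a submaximal stimulus. Measure ATP or cell number alongside LDH release, and dilute supernatants into each assay's linear range. Also spike a known amount of the affected cytokine into conditioned medium with and without compound, because ordinary kit controls won't reveal interference.

From the same experiment, measure mRNA and intracellular protein for both analytes. Reduced mRNA points to signalling, transcription or transcript stability. Normal mRNA with less protein suggests impaired translation or faster degradation, while protein retained in the cells suggests a processing or release defect. If translation is suspect, use a short puromycin pulse and immunoblot to see whether the defect is global. If the affected cytokine is IL-1β, check inflammasome activation early, since its release has separate requirements.

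Then test breadth with a wider cytokine panel, a second stimulus acting through another receptor and a known pathway inhibitor. Selectivity is credible if inhibition remains narrow across times, at concentrations at least tenfold below toxicity. Until then, report that the compound reduced one cytokine but not the other under the conditions tested.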